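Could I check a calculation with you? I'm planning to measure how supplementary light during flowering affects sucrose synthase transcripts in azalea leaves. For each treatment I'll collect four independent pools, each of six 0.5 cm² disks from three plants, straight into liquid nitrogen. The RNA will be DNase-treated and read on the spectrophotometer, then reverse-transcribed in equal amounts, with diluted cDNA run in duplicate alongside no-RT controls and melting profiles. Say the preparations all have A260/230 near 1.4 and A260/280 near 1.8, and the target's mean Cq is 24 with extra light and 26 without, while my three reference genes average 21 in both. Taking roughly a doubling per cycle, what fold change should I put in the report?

Relative qPCR compares the target with reference genes in the same cDNA, so anything that changes the yield of all of them alike drops out. With a doubling per cycle, each cycle by which the target gains on the references means twice as much starting transcript.

The number I pause over is the A260/230 of 1.4, since clean RNA is nearer 2. That could be residual guanidine salt, or polysaccharides and phenolics, which azalea leaves have plenty of. Could it inhibit the enzymes enough to mislead you? To create a two-cycle gap, it would have to hold back sucrose synthase about fourfold in just one treatment while sparing all three references. But your purity ratios are alike throughout, and equal RNA inputs give a reference Cq of 21 in both treatments, which is where unequal inhibition should show. Any carryover is also diluted into the reverse transcription and again before the PCR. A modest effect shared by both treatments would cancel, even if it differed between genes, so I see no reason to adjust the result.

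With extra light, ΔCq is 24 − 21 = 3, and without it, ΔCq is 26 − 21 = 5. That makes ΔΔCq equal to −2, and the fold change 2² = 4.

For the uncertainty, average the technical duplicates and calculate a ΔCq for each pool, giving four biological replicates per treatment. Do the comparison and confidence interval on those values, then convert the limits to fold changes.

I would report that sucrose synthase transcripts were about fourfold more abundant with supplementary light, normalised to three reference genes and assuming a doubling per cycle.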